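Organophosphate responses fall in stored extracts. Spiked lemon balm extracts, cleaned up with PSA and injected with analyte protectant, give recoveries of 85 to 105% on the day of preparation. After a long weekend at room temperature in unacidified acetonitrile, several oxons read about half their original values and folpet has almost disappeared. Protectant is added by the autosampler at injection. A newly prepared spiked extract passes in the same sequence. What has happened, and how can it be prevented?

The folpet and oxons have almost certainly degraded in the vial. PSA removes the acids that would protect them and leaves the extract basic, often above pH 8, while QuEChERS acetonitrile holds enough water for hydrolysis. The passing fresh extract clears the instrument, and protectant added at injection does nothing during storage.

Take the extract off the PSA immediately after centrifuging, leaving all the fines behind, and add 10 µL of 5% formic acid in acetonitrile per mL to bring it to about pH 5. Treat matrix-matched standards the same way. Store in amber vials at -18 °C or below, use a cooled tray, and aim to inject within 24 hours. Before a long break, freeze the raw extract and leave cleanup until the day of analysis.

To confirm the cause and set a holding time, split a fresh spiked extract into acidified and untreated portions, keep some of each frozen and at room temperature, and measure against fresh standards on days 0, 1 and 4. If folpet still falls despite acid and cold, determine it the same day in an aliquot cleaned without PSA.

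Acid will not restore the weekend's extracts, so re-extract any samples stored with them. Monitor phthalimide too, since it forms as folpet breaks down and is included in the EU residue definition.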